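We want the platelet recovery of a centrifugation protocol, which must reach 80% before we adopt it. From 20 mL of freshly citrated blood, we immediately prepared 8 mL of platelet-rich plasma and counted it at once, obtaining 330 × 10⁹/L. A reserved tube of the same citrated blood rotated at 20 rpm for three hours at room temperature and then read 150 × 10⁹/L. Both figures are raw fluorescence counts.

Recovery is platelets out divided by platelets in, apparently (8 × 330) / (20 × 150) = 88%. Citrate dilution cancels. However, clumping removes a fraction f from the reserved tube's count, so measured = fresh × (1 − f), and fresh = measured / (1 − f). Three hours of rotation makes f about 0.30, double that of still citrate. The input was therefore near 150 / 0.70 = 214, making recovery roughly 62%, below target. Because f varies between donors, repeat with an immediate input count before deciding.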